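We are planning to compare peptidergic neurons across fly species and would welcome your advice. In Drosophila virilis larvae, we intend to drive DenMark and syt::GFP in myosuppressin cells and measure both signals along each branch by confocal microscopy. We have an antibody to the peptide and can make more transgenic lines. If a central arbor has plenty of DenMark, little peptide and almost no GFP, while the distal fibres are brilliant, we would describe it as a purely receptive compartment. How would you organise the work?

Images like these arise when a tagged vesicle protein is made in the soma, shipped along neurites and concentrated enough in some places to be seen. A dark branch is one where little reporter has collected, and it can still have synapses. In D. melanogaster larvae, the DenMark-rich midline arbors of CCAP neurons make clear-vesicle outputs with little or no syt::GFP, even while peptide-rich fibres in the same animal are brilliant. That may or may not carry over to your cells. You can follow the same plan whether selective targeting or low signal is to blame.

1. Make an nsyb::GFP line as well, and cross your driver to each vesicle reporter separately.

2. Stain both sets of larvae for GFP and myosuppressin, matching age, fixation, antibodies and imaging settings.

3. Compare the central arbor with a peptide-rich distal fibre in every specimen. If nsyb::GFP extends into peptide-free stretches where syt::GFP is missing, you have a candidate output region. Be wary of the primary neurite, where the signal could well reflect transport.

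4. If both reporters are dark, record that no output was detected. Labelling of the CCAP arbors is incomplete even with nsyb::GFP, so this result cannot support "purely receptive".

5. Examine the arbor by immunogold electron microscopy. Look for a cluster of clear vesicles or a dense bar across from a postsynaptic thickening. A T-bar is not required. Should your antibody fail on sections, express CAPA peptide and detect it with anti-PRXamide at 1:1000, provided you can tell your cells from native CAPA projections. Expect few labelled profiles, which can demonstrate outputs but cannot give their number.

6. If sectioning is impractical, try an active-zone reporter first, validating it in these virilis neurons.

Order the extra transgenic line now, and describe the arbor as "DenMark-rich, output unresolved" in the meantime.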